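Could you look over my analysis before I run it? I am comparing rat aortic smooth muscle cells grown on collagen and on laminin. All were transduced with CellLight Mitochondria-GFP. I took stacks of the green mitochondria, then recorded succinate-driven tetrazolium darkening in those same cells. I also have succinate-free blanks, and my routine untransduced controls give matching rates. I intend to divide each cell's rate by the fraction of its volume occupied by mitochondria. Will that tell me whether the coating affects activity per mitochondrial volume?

Your plan is sound. Imaging first causes trouble when the green label is MitoTracker Green, which can reduce maximal succinate dehydrogenase activity even after thorough rinsing. Yours is matrix-targeted GFP, and your controls confirm that activity is preserved.

Go ahead and subtract the blank slope, convert optical density per minute by dividing by (26,478 M⁻¹ cm⁻¹ × path length in cm), and divide by each cell's mitochondrial volume fraction. GFP yields higher volume fractions than MitoTracker Red, but both coatings share one label, so you can compare them directly.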